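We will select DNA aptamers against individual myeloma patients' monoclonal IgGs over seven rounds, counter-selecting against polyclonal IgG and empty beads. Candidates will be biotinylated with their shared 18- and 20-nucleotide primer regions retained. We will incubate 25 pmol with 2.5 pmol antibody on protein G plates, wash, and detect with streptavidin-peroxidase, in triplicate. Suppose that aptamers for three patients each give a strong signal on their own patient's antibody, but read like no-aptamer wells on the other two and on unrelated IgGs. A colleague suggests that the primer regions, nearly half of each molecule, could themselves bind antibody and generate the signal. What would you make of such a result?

If I imagine these aptamers later proving not to be patient-specific, I have to ask what could have produced this pattern while escaping the controls. The primer regions are a fair first suspect, since 38 nucleotides is enough to fold or stick to a basic protein surface, and no-aptamer wells cannot reveal binding by DNA. But all three aptamers carry the same primers. If those bound IgG generally, I would see signal across the panel. If one patient's antibody happened to recognise them, all three aptamers should light up that antibody. Instead, each antibody is positive with one aptamer and at background with two others bearing identical flanks. Primer binding would have to supply most of the matched signal yet vanish in every mismatched pairing, which is very unlikely. The primers might form part of each active fold, but the variable region would still determine specificity.

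What the controls really cannot see is the identity of the bound site. An aptamer could recognise a contaminant carried from the same antibody preparation through both selection and assay. That contaminant would have to survive protein G capture and washing in quantity, and be different for each of three patients, so I think it improbable. A subclass or light-chain determinant is another possibility, but counter-selection on polyclonal IgG should deplete such binders, and the negative unrelated IgGs argue further against them. Poor antibody loading does not explain the negatives either, because each patient's antibody gives a strong signal with its own aptamer.

I would therefore read the result as sequence-dependent, patient-specific binding within the panel tested, most likely to each antibody's variable region. The cross-patient wells already answer the colleague's objection. Trimming the primers would show whether shorter aptamers still work, but it is not needed to support this conclusion.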